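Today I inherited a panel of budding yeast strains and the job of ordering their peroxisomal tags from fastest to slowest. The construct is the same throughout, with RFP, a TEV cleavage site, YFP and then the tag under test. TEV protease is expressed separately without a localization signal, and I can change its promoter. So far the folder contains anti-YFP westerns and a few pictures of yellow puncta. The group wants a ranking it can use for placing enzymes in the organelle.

What I need to know is which happened first to each molecule, entry or cutting. A western only tells me whether it was ever cut. Reading that as k_cut/(k_cut + k_import) makes the peroxisome a refuge, yet Pex5 delivers folded cargo with whatever is bound to it. The protease probably comes along and finishes the job inside, which could flatten a tenfold difference in import before cleavage into identical lanes. A lysis control or an import mutant wouldn't rule that out.

The red fragment does keep the history. If it loses its tag outside, it is stuck outside, and if it loses it inside, it stays in a dot. So this is a confocal job.

First I'll fix reporter expression and swap protease promoters to cover roughly two orders of magnitude, plus a protease-free strain. YFP ought to be punctate everywhere, and RFP punctate when protease is absent. The existing pictures only show that the tags get there eventually.

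Then I'll choose a common protease level that leaves measurable red in both compartments. Using YFP as the mask, I'll get B, the mean red brightness in peroxisomes over that in the cytosol, each corrected for background. The share imported before cutting is f = Bv/(Bv + 1 − v), where v is the fraction of cell volume that peroxisomes occupy. With the literature value of 0.0085, a B of 20 would mean about 15%. I'll rank from highest f down, without trusting small gaps, because the dots are barely resolved and their volume depends on growth conditions.

The hitchhiking is an inference, so I want a second opinion. I'll tag VioE, leave VioA and VioB in the cytosol, and compare prodeoxyviolacein with matched pex5Δ cells at several expression levels. Better tags should give less pigment. Last, I'll retest on our actual enzymes, since residues just upstream of the signal matter, with basic ones generally helping.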